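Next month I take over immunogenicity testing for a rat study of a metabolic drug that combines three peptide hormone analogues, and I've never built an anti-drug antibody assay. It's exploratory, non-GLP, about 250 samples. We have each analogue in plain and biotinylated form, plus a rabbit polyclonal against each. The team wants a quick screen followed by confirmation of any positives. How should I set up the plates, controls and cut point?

I'd run a separate direct-binding ELISA for each analogue and confirm positives by competition with free peptide. Bind biotinylated analogue to blocked streptavidin plates at about 1 µg/mL, add serum at 1:100 in duplicate for an hour, then detect with anti-rat IgG-HRP and TMB. Try 1:50 and 1:200 during setup. Expect about seven plates per analogue. If the biotin seems to hide an epitope, try coating plain peptide at 2 to 5 µg/mL. Bridging assays avoid species-specific detection, but need another labelled reagent and can be awkward with small peptides.

Coating all three in one well would be quicker but can lose weak positives, possibly because fewer antibodies can bind with both arms. Results with small mixtures vary between labs, so if you try it, give the mixture its own cut point and check it against separate wells using your low controls and any weakly positive rat sera.

Your rabbit controls will need anti-rabbit conjugate, so include wells coated with rat IgG to check the anti-rat reagent. Protein A/G is a tempting shortcut, but binds some rat subclasses poorly. Titrate each polyclonal in pooled naive rat serum, starting around 100 ng/mL for the low control and 1,000 ng/mL for the high if affinity purified. Put both on every plate, with blanks and at least four negative pool wells.

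For each cut point, test 30 to 50 untreated rats of the same strain on two or three days. Divide each signal by its plate's negative pool, log-transform and remove outliers. The mean plus 1.645 standard deviations, back-transformed, gives a factor to multiply by each plate's negative, with about 5% false positives. Check that the low control reliably clears it.

Confirm by preincubating positives for an hour with and without plain analogue, starting at 10 to 50 µg/mL. Set the threshold at the mean inhibition of naive sera plus 2.33 standard deviations. If the analogues are related, compete with each separately to reveal cross-reactivity. Signal-to-negative ratios are usually enough to report magnitude in an exploratory study.

Check the bleed schedule now, because circulating drug can mask antibodies. Ask for predose and trough or washout samples, and test your low control with the expected drug concentration. Add acid dissociation only if that makes it read negative.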